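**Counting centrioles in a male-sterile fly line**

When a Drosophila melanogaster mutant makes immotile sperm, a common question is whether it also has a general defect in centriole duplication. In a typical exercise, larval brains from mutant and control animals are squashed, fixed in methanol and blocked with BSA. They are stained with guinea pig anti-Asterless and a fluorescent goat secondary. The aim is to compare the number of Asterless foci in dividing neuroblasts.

Collect a z-stack through the entire depth of each cell, because a focus missed above or below the image plane will be scored as a loss. Use the DNA stain to select cells at the same mitotic stage, hold acquisition settings constant, and code the slides before counting. A normal metaphase neuroblast shows one focus at each spindle pole. Record the proportion of cells with zero, one, two or more foci for each brain, and treat the animal as the replicate.

The goat secondary is appropriate for this work. Such reagents cause trouble when the specimen is mature fly sperm, in which most goat and donkey IgG conjugates produce a spot near the centriole independently of any primary. Although this line was chosen for its sperm defect, the cells on the slide come from the brain. The sperm artifact is no reason to adopt IgY or nanobody detection in other tissues.

Include the customary brain preparation without primary antibody. Provided that it shows no comparable foci, count the stained dots as usual.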